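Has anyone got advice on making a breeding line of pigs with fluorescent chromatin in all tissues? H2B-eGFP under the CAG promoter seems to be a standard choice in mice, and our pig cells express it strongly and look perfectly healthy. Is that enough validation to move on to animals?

No. Pigs expressing that construct can pass every culture and newborn check, yet suffer severe nerve degeneration when three to five months old. Overproduction of the fusion is suspected but not proven. Use Cas9 to place an internal ribosome entry site followed by H2B-eGFP in the 3′ untranslated region of one ACTB allele. Add no promoter, and preserve actin's coding sequence and polyadenylation signal. Cloning from those cells yields healthy breeders whose nuclei are about half as bright and easily imaged. Maintain heterozygotes, and track their gait well past five months before scaling up.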